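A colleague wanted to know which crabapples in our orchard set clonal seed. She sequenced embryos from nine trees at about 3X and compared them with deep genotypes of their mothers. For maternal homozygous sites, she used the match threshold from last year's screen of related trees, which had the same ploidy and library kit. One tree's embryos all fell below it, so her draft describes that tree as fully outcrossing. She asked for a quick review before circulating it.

That family should stay unclassified, because nobody has measured how well the tree matches itself at 3X. Background error can depend on genotype and can lower scores by ten points or more, making clones look outcrossed. Sharing a kit and ploidy does not exclude this.

She should prepare one to three new libraries from each mother's DNA, sequence them at 3X and score them exactly like embryos. Thinning the deep reads would leave out variation between libraries. She should then plot the scores tree by tree.

If this tree's replicates sit with the others, a shared threshold is reasonable. If they sit low, she should model them separately, setting fifth-percentile cutoffs for both homozygous and heterozygous matches. Without known clones, the heterozygous cutoff needs lowering by the gap between the fifth percentiles of ordinary replicates and known clones. Embryos with homozygous scores like the replicates show no evidence of foreign alleles, and their heterozygous scores help distinguish cloning from selfing.

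So few replicates give an uncertain cutoff, so she should also check seeds from that harvest by flow cytometry.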